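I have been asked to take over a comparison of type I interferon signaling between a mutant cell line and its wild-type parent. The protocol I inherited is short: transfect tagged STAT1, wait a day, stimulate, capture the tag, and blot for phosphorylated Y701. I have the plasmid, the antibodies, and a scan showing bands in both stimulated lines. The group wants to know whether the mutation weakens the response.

Before calling the mutant normal, I need to know whether those bands required the receptor. Simply making too much STAT1 can get it phosphorylated on Y701, even in cells lacking IFNAR1. That would raise my baseline, compress the response, and possibly conceal a large defect. Capturing the tag would just collect the background along with everything else.

I shouldn't assume this is happening, either. The evidence is narrow and mostly qualitative, and tagged STAT1 behaves properly in other hands. With no explanation for the difference, I need a pilot containing unstimulated cells and a receptor knockout.

Do I need the plasmid at all? If both lines make STAT1, measuring their own protein without transfection removes the concern. That is my first choice.

If the tag must stay, I will reduce the DNA, or move to weak stable or inducible expression, until the level approaches the native one. There is no established safe threshold or guarantee that this works. I will look for a level where the knockout shows little and the parent responds plainly.

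Then I will set up parent, mutant, and knockout, each stimulated and unstimulated, with matching empty-vector and untransfected wells. I will run the inputs and measure tagged and native bands individually. I can't treat the native band as a clean standard, because transfected cultures may phosphorylate it too.

For each lane I will take phospho-Y701 over total STAT1, and then take stimulated over unstimulated. The parent should land well above one and the knockout close to one before I interpret the mutant.

It will be tempting to attribute any resting band to interferon provoked by DNA. That fits if empty vector brings it on and receptor loss abolishes it. A band that follows STAT1 dose and remains in the knockout points to overexpression instead.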